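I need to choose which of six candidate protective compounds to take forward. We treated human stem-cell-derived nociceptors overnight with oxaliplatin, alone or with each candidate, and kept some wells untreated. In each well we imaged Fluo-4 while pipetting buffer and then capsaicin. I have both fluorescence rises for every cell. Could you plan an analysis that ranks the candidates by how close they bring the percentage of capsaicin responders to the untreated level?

Responders are usually called above the buffer mean plus three standard deviations, but oxaliplatin can make neurons respond to pipetting itself. That inflates the cutoff and hides capsaicin responders, so an ineffective compound could look protective.

Before ranking, fix one ceiling, C, above the pooled buffer noise of untreated wells and below clear capsaicin responses. Score each well's capsaicin rises against min(its buffer mean + 3 SD, C). Separately report the percentage of buffer rises above C. Favor candidates that normalize both percentages, since mechanical responses can also contribute to the capsaicin count.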